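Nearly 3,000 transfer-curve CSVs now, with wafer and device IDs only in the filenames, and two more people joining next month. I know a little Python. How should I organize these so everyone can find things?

Keep the CSVs and build one searchable index, with a row per measurement. At this size, a short Python script and a spreadsheet are enough.

1. Back everything up, then put the files in one shared, read-only raw folder, with a subfolder per wafer. Keep their names so existing notes still match.
2. Use pathlib and a regular expression to extract the IDs, and pandas to write index.csv with wafer, device and relative path. List names that fail to parse for checking by hand.
3. Keep fabrication details, coatings and comments in a separate sheet, joined by wafer and device ID, so rebuilding the index never erases anyone's notes.
4. Agree on a pattern for new files, such as W012_D03_2025-03-14_transfer_r01.csv, and record operator, electrolyte and drain voltage at measurement time.
5. Have everyone save into an inbox folder, from which the script checks names, files the data and updates the index.
6. Put the script in Git, keep processed results separately, and write a one-page README showing how to find and plot a device.

Capture modification dates before moving anything, since copying can reset them and they may be your only record of measurement dates.

Your colleagues can filter the index in Excel, importing IDs as text to preserve leading zeros. Move to SQLite only if queries across several sheets become awkward.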